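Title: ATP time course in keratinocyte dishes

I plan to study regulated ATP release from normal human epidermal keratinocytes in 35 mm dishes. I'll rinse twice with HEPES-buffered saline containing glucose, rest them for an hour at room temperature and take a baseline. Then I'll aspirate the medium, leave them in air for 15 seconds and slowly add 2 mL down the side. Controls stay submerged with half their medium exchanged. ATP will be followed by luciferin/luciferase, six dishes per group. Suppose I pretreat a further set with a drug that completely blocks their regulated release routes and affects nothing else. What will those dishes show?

I start with ATP in the cytosol, where it is millimolar. It can reach the medium through regulated channels or vesicles, or through broken membranes. The drug closes the regulated routes, including those triggered by fluid movement, so I need to decide how much damage the handling causes.

The rinses may injure a few cells, but that ATP is washed away or largely hydrolysed during the rest. Aspiration then discards most of what was measured at baseline. Could the uncovered cells rupture? A film of saline stays on them, and 15 seconds at room temperature is too short for it to dry or concentrate much. Keratinocytes are firmly attached and mechanically tough, and slow addition down the wall is gentle. I estimate roughly a few nanomoles of ATP per dish, so complete lysis would give around 1 to 2 µM in 2 mL. Mimicking a response of tens of nanomolar would take rupture of roughly a percent or more of the cells, which seems unlikely unless the tip scrapes them. An occasional damaged cell could add a little, and the half-exchanged controls will have some of that too.

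Once outside, ATP is diluted, converted to ADP, AMP and adenosine by surface enzymes, or removed in samples. Luciferase reports only the surviving ATP. Since the drug affects nothing else, it changes neither breakdown nor light output, and the unreleased ATP simply stays inside the cells.

I therefore expect the pretreated dishes to show little or no ATP rise after air exposure, provided the block persists through refilling. Their trace should stay near their own baseline, possibly dipping at first because the medium is fresh, and lie at or below the submerged controls. Untreated exposed dishes should show a transient rise, and its loss with the drug would indicate regulated release.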